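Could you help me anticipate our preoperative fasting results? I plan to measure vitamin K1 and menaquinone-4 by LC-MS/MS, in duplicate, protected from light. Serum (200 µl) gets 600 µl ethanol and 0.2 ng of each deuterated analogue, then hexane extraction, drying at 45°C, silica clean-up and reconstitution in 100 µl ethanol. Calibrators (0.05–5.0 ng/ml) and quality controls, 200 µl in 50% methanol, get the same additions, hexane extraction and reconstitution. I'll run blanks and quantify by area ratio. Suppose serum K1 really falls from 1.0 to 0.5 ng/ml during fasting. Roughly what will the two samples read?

The main thing to weigh is whether calibrators in 50% methanol can stand in for serum. Serum K1 travels in lipoproteins, and co-extracted lipids can suppress ionisation, so absolute peak areas may differ considerably. However, three volumes of ethanol disrupt the lipoproteins, and your deuterated standards go in before extraction. From then on, each vitamin and its analogue share essentially the same losses and suppression. To bias the result, serum would have to affect the two differently. A slight deuterium retention shift can allow that, but after silica clean-up any effect should be small beside a twofold change, even if fasting lowers triglycerides.

Your calibrators also skip the silica step, but the same reasoning applies. Losing 40% of the K1 there would also remove 40% of its labelled analogue and leave the ratio intact. Such losses would matter only if the signal approached the quantification limit. Your lower sample is ten times the bottom calibrator, so it would need roughly 90% extra signal loss just to reach that level, which is unlikely and would be obvious from the internal standard area.

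You should therefore read about 1.0 and 0.5 ng/ml, a fall of about 50%. The two aliquots contain 0.2 and 0.1 ng of K1 against 0.2 ng of internal standard, giving area ratios near 1.0 and 0.5 if the two forms respond equally. As a rough estimate, allow around 10% analytical scatter on each value.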